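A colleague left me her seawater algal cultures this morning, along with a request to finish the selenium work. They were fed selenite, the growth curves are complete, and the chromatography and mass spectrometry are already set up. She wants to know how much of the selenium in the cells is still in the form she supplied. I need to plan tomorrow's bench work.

The form she supplied also clings to cell surfaces, so after ordinary saline I could be calling outside selenite inside. Phosphate should release more of it at little cost to the organic pool. Tomorrow I'll spin the cells through three changes of cold isotonic saline at pH 7.5, each containing 25 mM sodium phosphate. Her strain may behave differently, so I'll extract matched portions after each change, alongside phosphate-free controls. Only extracts show what the cells retained. I'll be satisfied when selenite per cell stops declining and the organic compounds stay put.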